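Under pentobarbital, a mouse without sympathetic nerves responds feebly to a drug that stimulates heat production, even when its heat-producing brown fat is normal. According to my reading, the missing nerves probably also help the heart and lungs deliver oxygen during anaesthesia.

Yeast workers have similar trouble. They strip the lysines from GFP so that chains stalled on ribosomes escape destruction and can aggregate. But the altered protein accumulates poorly, possibly through misfolding, and plain extracts show no aggregates. Each alteration seems to take away more than was intended.

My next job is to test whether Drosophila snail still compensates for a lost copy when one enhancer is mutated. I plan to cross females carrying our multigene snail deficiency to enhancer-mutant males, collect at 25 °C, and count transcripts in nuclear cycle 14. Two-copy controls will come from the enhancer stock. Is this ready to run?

My tool is also broader than my question, and whatever else it disturbs will be scored as a response to copy number. The deficiency corresponds to the denervation or lysine removal, and the egg to the circulation or protein fold that everyone assumes is intact. Only my one-copy embryos would come from mothers short of all those neighbouring genes.

Such mothers can raise snail expression although it is zygotic, probably by altering the egg. Absent compensation can then look partial, and partial compensation complete, so I could dismiss an enhancer that matters.

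I can keep my deletion, though, and change the parent that supplies it. I'll take the main estimate from deficiency fathers, using mothers of the same genotype as the controls' mothers. For both the normal and mutant enhancer, I'll run the two directions side by side and report both one-copy to two-copy ratios, trusting the paternal one if they differ.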